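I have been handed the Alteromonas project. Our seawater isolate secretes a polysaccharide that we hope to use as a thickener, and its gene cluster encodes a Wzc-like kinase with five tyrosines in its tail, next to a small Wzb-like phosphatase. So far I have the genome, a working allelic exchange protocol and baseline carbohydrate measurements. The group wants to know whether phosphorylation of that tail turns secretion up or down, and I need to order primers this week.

My first thought is to change all five tyrosines to phenylalanine. But what else would that remove? These kinases form oligomers, and an unphosphorylated tail can grip the next subunit through a tyrosine hydroxyl. Adding phosphate breaks that grip, and so can losing the hydroxyl. My supposedly unphosphorylated mutant could act phosphorylated, and I would get the answer backward.

So the tail stays intact, and I need primers for three strains.

1. I will locate the Walker A lysine by alignment and change it to alanine. Deleting the kinase will not do, since export may need the protein itself.
2. I will delete the phosphatase to raise phosphorylation. Changing its catalytic cysteine to serine is an option, but may give a different phenotype.
3. I will combine the two mutations. This strain should match the first if the phosphatase works by undoing this kinase's activity.

I will quantify polymer against the parent, since I could miss an increase by looking at colonies. More from the dead kinase and less from the phosphatase deletion means phosphorylation inhibits secretion. The opposite means it stimulates. If both drop, cycling may be needed, though protein loss or poor nucleotide binding could also be responsible.

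I also need blots for kinase and phosphotyrosine, remembering that output can rise even as kinase abundance falls. The parent's phosphatase may erase its signal, so my test of inactivation is the double mutant against the phosphatase deletion.

Tail substitutions can come later, for mapping, and count as unphosphorylated mimics only if they match the dead kinase. If they disagree, I will compare oligomers by size-exclusion chromatography with light scattering, including phosphatase-treated wild type because the protein may purify phosphorylated.

The evidence for reversal comes from one organism, and its mechanism is inferred, so I should assume neither direction. My report must also say that these strains cannot separate the tail from the kinase's other targets.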